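When a measurement tops out early, very different activities give the same answer.

Take a bacterial sensor kinase, an enzyme that controls a reporter gene. A mutation can remove much of its activity and leave the reporter normal, because the remainder is enough. You see the damage when you assay the purified enzyme.

Or take a reagent that modifies an ion channel's pore. At high concentrations, a large cut in reagent slows the reaction only slightly, probably because it is waiting for the channel to expose the site. In both cases, output has stopped following input.

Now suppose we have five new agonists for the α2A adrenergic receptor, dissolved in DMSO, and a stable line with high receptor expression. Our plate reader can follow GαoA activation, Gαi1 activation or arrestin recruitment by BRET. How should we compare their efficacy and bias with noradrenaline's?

Think of a weak agonist as the damaged kinase, and the finite G protein pool as the channel's speed limit. With so many receptors, feeble activation might look complete.

That can happen at dopamine D2 receptors, where even an agonist seemingly silent in cAMP assays can match dopamine in GαoA BRET. Not every laboratory sees it, so anticipate full-height curves here, but test a known weak partial agonist. If it matches noradrenaline, take your ranking from a less amplified sensor, such as arrestin. Then judge bias by fitting transduction coefficients, log(τ/KA), subtracting noradrenaline's, and comparing across pathways read at the same time.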